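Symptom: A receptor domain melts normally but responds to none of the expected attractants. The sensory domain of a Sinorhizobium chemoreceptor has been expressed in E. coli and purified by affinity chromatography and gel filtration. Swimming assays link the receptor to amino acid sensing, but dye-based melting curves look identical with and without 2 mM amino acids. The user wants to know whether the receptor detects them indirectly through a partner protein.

Possible cause: The domain may have arrived with a host metabolite already bound. Ordinary purification can leave a tight ligand in place, and a response as large as about 10 °C can be missed.

Remedy: Before looking for a partner, dialyse with strong agitation through about four fresh baths, then repeat the original attractant plate using 20–40 µM protein. Repeated changes matter because escaping ligand keeps rebinding. Do this even though the attractants were in large excess. The theoretical expectation that excess ligand stabilises occupied protein does not reliably exclude a false negative.

If the symptom persists: Denature in 6 M guanidine hydrochloride, refold with two dialyses and filter. Retest once the melt is cooperative, remembering that a good curve does not demonstrate a vacant site.

Verification: Titrate compounds giving shifts of roughly 2 °C or more in a calorimeter. Stoichiometry that rises with further stripping supports carryover. Experience with this fault is limited to a few binding proteins, so use mass spectrometry if you need direct evidence for your domain.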